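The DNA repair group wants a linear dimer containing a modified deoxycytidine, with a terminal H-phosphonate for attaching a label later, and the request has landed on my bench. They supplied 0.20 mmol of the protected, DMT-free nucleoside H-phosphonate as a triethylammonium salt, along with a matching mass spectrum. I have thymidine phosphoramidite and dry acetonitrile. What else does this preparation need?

It chiefly needs the H-phosphonate to be in solution. The product will never be cyclized, but the coupling is the one used for cyclic dinucleotides, where triethylammonium salts can sit undissolved in acetonitrile. Piling in pyridinium trifluoroacetate or switching to ethylthiotetrazole would leave that obstacle in place.

So I will use detritylation conditions for their effect on solubility, after testing a speck for acid damage. The batch goes into 2.4 mL of dichloromethane with 36 µL of water, followed by 2.4 mL of 6% dichloroacetic acid in dichloromethane. At ten minutes I add 0.29 mL of pyridine. I then remove the solvent and chase it three times with anhydrous acetonitrile. There is no workup, as the remaining pyridinium salt probably drives the coupling.

If 0.5 mL of acetonitrile dissolves everything, I add just 0.26 mmol of amidite in another 1.5 mL and wait ten minutes. The benefit is unproven for this nucleoside, so I want phosphorus signals near 140 and 0–6 ppm before I oxidize.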